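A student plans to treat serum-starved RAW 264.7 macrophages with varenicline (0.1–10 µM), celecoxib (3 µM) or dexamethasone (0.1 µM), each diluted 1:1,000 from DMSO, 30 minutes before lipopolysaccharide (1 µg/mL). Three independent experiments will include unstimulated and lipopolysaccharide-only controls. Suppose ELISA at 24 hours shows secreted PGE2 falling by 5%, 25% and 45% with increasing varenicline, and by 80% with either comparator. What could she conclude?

Each 1:1,000 dilution leaves 0.1% DMSO, roughly 14 mM, which the lipopolysaccharide-only control apparently lacks. Solvent could therefore contribute to the fall in PGE2. However, it is the same at every varenicline dose, and the lowest dose gives only a 5% reduction. Any solvent suppression is thus probably a few percent at most and cannot explain the progression to 45%. Adding matched DMSO to the control would tidy this up.

Cell loss could also lower secreted PGE2, particularly after serum starvation. Explaining the top dose would require losing roughly half the producing cells relative to equally starved, stimulated controls. That is unlikely with 10 µM varenicline, and a parallel viability reading would confirm it. The comparators' 80% reductions show that the stimulus and ELISA leave room to detect inhibition.

Provided the experiments agree, she could conclude that varenicline reduces lipopolysaccharide-induced PGE2 secretion in these cells in a concentration-dependent manner, by about 45% at 10 µM, which is less than either comparator at its tested concentration. Half inhibition was not reached, and the data do not establish whether nicotinic receptors, COX-2 expression or enzyme activity are responsible.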